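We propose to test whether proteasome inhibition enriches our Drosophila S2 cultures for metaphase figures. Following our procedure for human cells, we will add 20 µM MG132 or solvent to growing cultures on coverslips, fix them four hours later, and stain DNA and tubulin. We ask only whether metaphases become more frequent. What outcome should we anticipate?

Reviewer's comment: A schedule imported from human cells caught my eye, because a slowly responding cell can be judged before a drug has acted. That happens with anaphase arrest. Dosing at onset works in U2OS, whereas S2 cells exit normally, so one must dose many metaphases and keep those separating about 30–60 minutes later.

The error requires a deadline that falls inside the lag, however, and yours is four hours away. Some cells will finish dividing early on, but those reaching metaphase over the remaining three hours or so should accumulate there. Expect more metaphases than with solvent. Add the drug, fix and count exactly as proposed.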